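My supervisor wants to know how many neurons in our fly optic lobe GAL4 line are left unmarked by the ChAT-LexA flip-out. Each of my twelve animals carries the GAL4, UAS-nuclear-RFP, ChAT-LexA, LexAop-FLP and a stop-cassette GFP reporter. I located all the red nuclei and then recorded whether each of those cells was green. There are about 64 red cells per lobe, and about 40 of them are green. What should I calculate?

Go ahead and subtract. Trouble arises when parent and intersection are counted in different genotypes, because the intersection may include cells outside the counted parent. You scored both colours in one specimen and considered only red cells, so outside cells cannot enter your tally.

For each animal, subtract the double-labelled count from the red count, and divide the double-labelled count by the red count. Your typical values give 24 unmarked cells and about 63% marked. Report the mean and spread across all twelve animals, naming the groups as marked or unmarked by the ChAT-LexA flip-out.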